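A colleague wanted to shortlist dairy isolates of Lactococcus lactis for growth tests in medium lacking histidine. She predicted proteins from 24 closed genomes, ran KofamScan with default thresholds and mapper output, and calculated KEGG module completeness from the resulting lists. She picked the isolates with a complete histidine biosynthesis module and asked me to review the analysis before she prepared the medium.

Her analysis is suitable, and she can go ahead.

A complete module deserves suspicion when the annotator has accepted matches to KOfam profiles that carry no bit score threshold. MicrobeAnnotator v2.05 does this regardless of score or e-value, so its calls to those KOs must be removed or rescored. Her lists, however, came from KofamScan at its defaults. That program makes no assignments from such profiles, and its mapper output reports only accepted KOs. An extra removal step would find nothing to remove.

The ordinary procedure is all she needs to finish.

1. She should record the KofamScan version, the KOfam release and the source of the module definitions, keeping them the same for all isolates.

2. She should use the mapper assignments as they stand, ignoring rows that contain a protein name but no KO, and collapse them into one KO set per genome.

3. She should report completeness as the number of satisfied module steps divided by the number required. Any valid alternative enzyme satisfies a step, whereas a complex needs all its essential subunits.

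4. She should look over the histidine genes in the shortlisted isolates to confirm that they are full length and have the expected neighbors, as she would before any experiment based on an annotation.

5. She should grow those isolates with and without histidine, since having the genes does not prove that the pathway works.

Strict thresholds can miss divergent homologs, particularly in poorly studied families. Here the species is well characterized, and she is selecting isolates in which every step has already been found. Recovering weaker matches could not take any isolate off her list, so there is no reason to delay the growth tests.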